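When does "no response" just mean "not pushed enough"? I've been reading that gentle pressure gradients suppress pumping in short lengths of rat lymph vessel, but rarely in long ones. The long ones are healthy. Their greater resistance probably leaves too little fluid drag on the wall.

Then there are the calibrated bristles used to test touch. A feeding rat may ignore the stiffest of a paw set on its chin, yet flinch at a stiffer one. The mechanisms differ, but both tests stop short of the new subject's threshold.

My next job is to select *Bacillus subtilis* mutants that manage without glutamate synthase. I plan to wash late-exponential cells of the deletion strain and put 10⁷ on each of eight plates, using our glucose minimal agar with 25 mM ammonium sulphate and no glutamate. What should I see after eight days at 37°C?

I'm also borrowing my input level from an easier case, so a real capacity could go unprovoked. Ammonium is my gradient or bristle, and backward-running aspartase is my long vessel or chin. That route probably needs more driving than the native one. I should see nothing, then, and could wrongly write off the bypass as needing too many mutations.

To find it, I need substrate far beyond the standard recipe. The known working level is 134 mM ammonium sulphate, best with 74 mM urea. I'll pour two plates with both, two with each addition alone and two unchanged, keeping the inoculum fixed. More cells or serial evolution can wait until I've tried the high concentrations.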